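Voltage recording in frog egg cells is meant to reveal whether an unfamiliar rhodopsin pumps ions in the light. Yet a fluorescent tag joined directly to its end can silence a working pump, possibly by obstructing it or impairing delivery. The general difficulty is that a negative result may describe only the version prepared for detection.

**Worked case**

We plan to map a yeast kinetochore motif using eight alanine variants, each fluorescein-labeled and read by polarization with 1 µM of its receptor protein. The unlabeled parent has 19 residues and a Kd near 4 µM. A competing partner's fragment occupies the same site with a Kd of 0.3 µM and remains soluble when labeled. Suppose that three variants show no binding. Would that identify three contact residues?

Each test molecule carries two alterations, of which only one is of interest. An appendage can change its carrier's interactions, and need not affect every variant equally.

The silent variants correspond to the silent pump. Labeling can render such a motif insoluble, although the reason is unknown and these variants would need checking. Moreover, even the parent would be only about 20% bound, leaving little signal to lose. Dispensable residues could therefore be scored as contacts.

Pump current can be recorded without any tag, whereas polarization needs a fluorescent molecule. That molecule can be the tighter competitor. Verify its solubility and Kd, and combine 60 nM with 0.33 µM protein. Leave the parent and all variants unlabeled. Titrate the parent to 80 µM as the displacement control, then test the variants, going higher where solubility permits. Compare affinities fitted with the full competitive equilibrium to identify the residues that matter.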